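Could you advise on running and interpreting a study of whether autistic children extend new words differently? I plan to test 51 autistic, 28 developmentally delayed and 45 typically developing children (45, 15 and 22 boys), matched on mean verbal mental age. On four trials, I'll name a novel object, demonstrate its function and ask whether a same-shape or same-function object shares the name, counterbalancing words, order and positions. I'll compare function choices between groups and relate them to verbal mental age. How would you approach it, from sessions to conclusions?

Let's start with who is in each group. Boys make up 88% of the autistic group, 54% of the delayed group and 49% of the typical group, so we should ask whether a sex difference could pass for an effect of diagnosis. The spurious gap would equal the difference between boys and girls multiplied by the imbalance, which is at most about 0.4. If boys chose function ten percentage points more often, we would get a four-point gap, or 0.16 of a trial. To manufacture a twenty-point gap, we would need boys and girls to differ by about fifty points.

That is implausible for extending a name to an unfamiliar object. Girls' slight early language advantage is largely handled by matching on verbal mental age, and the children are being asked which object shares a name, so toy preferences should contribute little. We can also repeat the comparison in the 45, 15 and 22 boys, expecting a similar estimate with wider intervals.

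Next, equal mean verbal mental ages need not imply equal ranges. That matters little for the overall comparison unless the distributions differ markedly, but we should plot them and compare developmental slopes only where they overlap.

I would therefore run the study as planned. We use a quiet room, a fixed script and a warm-up with familiar objects, make sure the child watches each demonstration, and show what both test objects can do. We analyse choices by mixed logistic regression with group, verbal mental age and item as predictors and a random intercept for child, then add the interaction between group and verbal mental age, treating it cautiously with only four trials each. We also compare each group with 50%. If autistic children differ from both other groups, we have evidence of an autism-associated difference in word extension, which the sex imbalance is unlikely to explain. If they resemble the delayed children and both differ from typical children, developmental delay is the better reading.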